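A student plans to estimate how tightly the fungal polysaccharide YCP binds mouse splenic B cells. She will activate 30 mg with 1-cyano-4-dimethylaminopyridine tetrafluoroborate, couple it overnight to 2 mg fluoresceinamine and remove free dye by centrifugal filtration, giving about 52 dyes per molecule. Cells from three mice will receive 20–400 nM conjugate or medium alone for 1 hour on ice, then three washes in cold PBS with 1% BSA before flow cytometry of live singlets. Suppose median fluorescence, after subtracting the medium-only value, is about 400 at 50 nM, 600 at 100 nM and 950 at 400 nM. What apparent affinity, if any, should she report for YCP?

Let's first see whether the numbers behave like binding to a limited set of sites. The 50 and 100 nM points fit a hyperbola with a maximum of 1,200 and a midpoint of 100 nM. That predicts 960 at 400 nM, and we see 950.

Could the cells be holding the dye itself? Fifty-two labels sounds heavy, but even complete coupling would make dye only about 6% of the mass. Fluorescein is anionic and not very sticky at this pH, free dye has been filtered out, and the washes contain BSA. Weak sticking should also rise almost linearly with concentration. If it contributed much, we would not see an eightfold increase in dose give only 2.4 times the signal.

Now let's follow the cell. It spends an hour on ice, where endocytosis and receptor turnover largely stop, so we are measuring surface binding. During the washes and the wait for the cytometer, some conjugate will leave. A large polysaccharide holding several sites should leave slowly, though, and losing a similar fraction at each dose lowers the plateau without moving the midpoint. Keeping the cells cold and reading them promptly should limit any distortion.

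She should report an apparent Kd of about 100 nM for labelled YCP on ice, expressed per polysaccharide molecule and fitted over the full series. We call it apparent because it includes multivalent binding and comes from washed cells. Competition with excess unlabelled YCP would confirm that the native polysaccharide uses the same sites.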